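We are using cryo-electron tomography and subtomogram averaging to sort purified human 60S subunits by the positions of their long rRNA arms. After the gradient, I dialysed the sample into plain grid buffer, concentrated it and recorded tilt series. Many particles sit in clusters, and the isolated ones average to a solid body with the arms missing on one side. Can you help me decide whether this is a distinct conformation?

Rule out damage from losing sucrose during dialysis first. Free subunits can cluster and lose peripheral order without it, however you image them, and neither a well-resolved body nor a carbon film excludes this. Prepare them again, holding sucrose near 12% through concentration and lowering it to about 1.2% at plunging. Compare averages from equal numbers of subtomograms at the same resolution, and inspect particle depth and clustering. If the arms return, your class was probably an artefact. These amounts are only lightly tested, so bracket them while watching contrast.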